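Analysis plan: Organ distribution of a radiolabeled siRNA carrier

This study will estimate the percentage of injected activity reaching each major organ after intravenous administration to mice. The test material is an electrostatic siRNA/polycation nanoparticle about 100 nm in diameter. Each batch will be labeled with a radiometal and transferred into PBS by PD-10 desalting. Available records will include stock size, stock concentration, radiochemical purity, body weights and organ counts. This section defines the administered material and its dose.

All desalted pools will be passed through a sterile 0.22 µm PVDF filter, and every dose will be derived from measurements of the filtrate. Desalting can itself generate micron-scale aggregates whose capillary trapping would bias lung estimates upward. Stock size and radiochemical purity cannot detect this change.

Qualification. A run with nonradioactive metal will be sized after labeling, desalting and filtration. Acceptance requires one final population, a polydispersity index below about 0.3, and an agarose gel showing free siRNA with heparin but none without it. Chelator loading will be the minimum that labels efficiently. Formulations whose main population approaches the pore size are ineligible for this procedure.

Preparation. Columns will receive about 25 mL PBS before loading. Fractions of about 0.2 mL will be eluted in PBS and assayed for radioactivity and particle signal. The richest fractions common to both peaks, totaling about 1 mL, will be pooled and filtered. Each radioactive batch will undergo thin-layer chromatography.

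Dose. Filtrate activity per milliliter will be measured, and particle concentration will be obtained from a calibration curve of the same material. Stock concentration will not be substituted, because it can be some twenty times higher. Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration. It must fall within approved limits and deliver sufficient activity, as well as sufficient iron where MRI applies.

Calculations. Organ uptake will be 100 × organ activity ÷ net injected filtrate activity, with both corrected to the same time. Filter recovery, anticipated near 80%, will be calculated from concentration × volume before and after filtration. Scattering peak areas will not be used for this because they overweight large particles.

Limitations. Evidence is confined to one platform, and the effect on biodistribution is inferred from sizing. Recovery and cargo retention will be verified for each formulation.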